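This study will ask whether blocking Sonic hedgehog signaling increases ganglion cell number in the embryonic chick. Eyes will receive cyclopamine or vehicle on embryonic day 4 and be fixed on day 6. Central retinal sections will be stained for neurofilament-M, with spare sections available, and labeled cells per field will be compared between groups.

Neurofilament-M counts will be reported as mixed neuronal precursors and young neurons, whatever the cells' shape or position. At this age the marker labels precursors of every neuronal class in central retina, so an increase could simply reflect greater neurogenesis.

As a first attempt at a specific estimate, we will stain spare sections, matched for stage and location, for Islet1, Prox1 and choline acetyltransferase (ChAT). Prox1 will exclude horizontal cells, and ChAT will exclude early cholinergic amacrine cells, which also express Islet1. The primary comparison will use Islet1-positive cells lacking both, averaged per embryo.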